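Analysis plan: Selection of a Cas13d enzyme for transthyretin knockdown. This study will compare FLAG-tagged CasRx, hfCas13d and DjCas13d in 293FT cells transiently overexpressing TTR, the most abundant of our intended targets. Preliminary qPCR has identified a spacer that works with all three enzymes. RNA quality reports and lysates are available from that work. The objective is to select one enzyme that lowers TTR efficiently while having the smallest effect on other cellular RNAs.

**Basis of the decision.** Enzymes will be ranked by guide-dependent loss of untargeted mCherry. Ribosomal fragments will be used neither for ranking nor for exclusion, because they can invert the true order. They may reflect a substrate preference within the CasRx family, so hfCas13d can produce them while changing few genes, and DjCas13d can change hundreds without them. RNA integrity numbers and Cas13 self-depletion will also carry no weight, as neither dependably tracks transcriptome effects.

**Design.** All enzymes will share a backbone containing a separate mCherry cassette. Each will receive TTR and non-targeting spacers on its cognate direct repeat, with four replicate transfections per combination. At 48 hours, we will image at a single exposure and quantify TTR by qPCR. Untransfected wells will define background.

**Primary endpoint.** Retention will be calculated as (T − B) / (N − B), where T is mean fluorescence with the TTR guide, N is mean fluorescence for the same enzyme with the non-targeting guide, and B is background.

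**Selection rule.** Among enzymes achieving comparable knockdown, we will prefer retention nearest one, even if that enzyme fragments rRNA. Differences will be assessed through the enzyme-by-guide interaction in a two-way ANOVA.

**Expression check.** Non-targeting lysates will be blotted for FLAG, since matching protein levels can require severalfold different plasmid amounts. If the more damaging enzyme is less abundant, the ranking will stand. Otherwise, we will reduce its plasmid, maintain total DNA with filler, and repeat the assay.

**Confirmation.** A tie, or a choice that commits substantial resources, will trigger RNA-seq in triplicate, with each enzyme compared against its own control. We will count increases and decreases of at least 1.4-fold at adjusted p below 0.1. These totals will include downstream responses as well as direct cleavage.

**Limitations.** We anticipate that hfCas13d will rank first, possibly with some reporter loss. Agreement between reporter and sequencing rests on limited evidence from overexpressed targets. Weak targets may not distinguish the enzymes, and viral delivery would require a fresh comparison.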